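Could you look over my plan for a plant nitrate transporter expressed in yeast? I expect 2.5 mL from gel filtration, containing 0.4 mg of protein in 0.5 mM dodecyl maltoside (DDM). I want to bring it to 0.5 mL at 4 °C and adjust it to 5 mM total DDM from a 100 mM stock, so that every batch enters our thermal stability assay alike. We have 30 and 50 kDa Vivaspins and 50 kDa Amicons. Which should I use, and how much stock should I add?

The detergent left after a spin depends on the device and the starting concentration, and the printed cutoff predicts it poorly. In protein-free buffer, your fivefold spin leaves 0.5 mM DDM unchanged in the 50 kDa polyethersulfone Vivaspin but roughly triples it in either of your other options. Simply multiplying by five would make you add too little stock.

1. Choose the 50 kDa Vivaspin, and check the filtrate to make sure it retains your transporter.

2. Take 2.5 mL of buffer alone to 0.5 mL in that model at 4 °C, saving feed and retentate.

3. Assay both by proton NMR against 1 mM DSS. Divide the one-proton maltoside integral at 5.34 ppm by one ninth of the DSS trimethyl integral, multiply by 1 mM, and correct for dilution. Keep DDM above about 0.2 mM in the tube so that you can detect it.

4. Calculate the retention factor, cf = (final − initial) / (4 × initial), where 4 is your fold concentration minus one. Zero means free passage and one means complete retention. Expect a value near zero.

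5. For matching runs, estimate free DDM as 0.5 mM × (1 + 4 × cf), and multiply by 0.5 mL. With free passage, that is 0.25 µmol.

6. Add protein-bound detergent, usually under 2 g per gram. For 0.4 mg of protein, this means up to about 1.6 µmol, so it could easily outweigh the free portion.

7. Assay a real concentrate once to confirm the estimate, because protein or carried-over lipid may change retention.

8. Calculate the stock volume in mL as (5 mM × 0.5 mL − µmol present) / (100 mM − 5 mM). If you were to find 1.0 µmol, for example, you would add about 16 µL.

Set your routine addition from that measured amount, and keep the device and spin conditions fixed between batches.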